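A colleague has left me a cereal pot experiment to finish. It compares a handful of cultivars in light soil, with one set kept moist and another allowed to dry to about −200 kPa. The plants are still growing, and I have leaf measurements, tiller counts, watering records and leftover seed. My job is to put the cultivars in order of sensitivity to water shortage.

If I simply sorted by stunting, I could hand over a ranking of sensitivity to hard soil under the wrong name. Light texture is no protection. Loose loamy sand can roughly triple its resistance to 1 MPa over this range, while wheat already makes shorter leaves and fewer tillers at 0.75 MPa with plenty to drink.

So I need penetrometer readings from both sets now, using a 2 mm, 30° cone. At harvest I'll look for thicker roots in dry pots, which would suggest impedance as long as nitrate supply was equal.

The most informative step is to impede roots while keeping them wet. I'll sow the leftover seed in sand columns standing in nutrient solution, with the water table at 30 cm depth. Half will carry 17 kg on a 14 cm disc, and half will carry foam dummies. Similar proportional leaf shortening and cultivar order in columns and pots would implicate hardening, though only indirectly, and would say nothing about yield.

For now, I can claim only sensitivity to moderate drying. The role of water shortage remains unproven.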